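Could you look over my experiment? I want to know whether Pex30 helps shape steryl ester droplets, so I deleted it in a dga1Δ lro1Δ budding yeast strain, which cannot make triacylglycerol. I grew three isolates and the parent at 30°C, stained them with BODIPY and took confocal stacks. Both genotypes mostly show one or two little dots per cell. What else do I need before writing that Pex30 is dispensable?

Regrow the strains at 37°C for 24 hours before concluding anything. At 30°C this background makes so few, small droplets that even losing seipin, a central assembly factor, looks mild. Warmth raises steryl ester content and droplet number, and makes the seipin defect pronounced.

Take three biological replicates each of the parent, your mutant and sei1Δ in the same background. Dilute overnight precultures to OD600 0.1 in inositol-free synthetic medium with 2% glucose and shake at 200 rpm, keeping a parallel set at 30°C. Check that all reach stationary phase and remain viable.

Stain with 1 µg/mL BODIPY 493/503 and collect whole-cell stacks. For each genotype, size about 1,500 droplets and count droplets in at least 100 cells, including empty ones. Compare full distributions, since tiny and supersized droplets can cancel in a mean.

Report no detectable effect only if your mutant still matches the parent, the parent gains droplets at 37°C, and sei1Δ is plainly abnormal. The added sensitivity is established for seipin complex mutants, so Pex30 may respond differently.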